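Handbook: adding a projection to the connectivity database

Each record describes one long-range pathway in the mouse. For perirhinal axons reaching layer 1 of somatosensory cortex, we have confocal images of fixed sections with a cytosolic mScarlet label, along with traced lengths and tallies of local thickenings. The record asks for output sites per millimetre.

1. Enter tally divided by length as raw varicosity density, because thickenings can lack synapses and smooth stretches can bear them.
2. Check this pathway by correlated electron microscopy, since other labs' calibrations are inconsistent. Measure p, the proportion of thickenings with synapses, and s, the proportion of presynaptic sites seen optically.
3. Multiply raw density by p / s to correct both errors.
4. Lacking those measurements, attach a sensitivity range with stated assumptions, since no universal factor is established. Letting each fraction span 0.6–1 gives roughly 0.6–1.7 times raw density.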